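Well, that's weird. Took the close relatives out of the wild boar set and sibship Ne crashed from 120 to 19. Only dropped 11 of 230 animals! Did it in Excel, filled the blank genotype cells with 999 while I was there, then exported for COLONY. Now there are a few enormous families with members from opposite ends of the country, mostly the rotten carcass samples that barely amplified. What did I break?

Almost certainly it's the 999. COLONY codes missing data as 0, so it read 999 as a real allele. Your rotten samples now share it at many loci, creating huge false families that drag Ne down.

- Replace 999 with 0 in the genotype columns using "Match entire cell contents", and regenerate any allele frequencies you supplied.
- Drop samples typed at fewer than about 70% of loci, since their remaining calls are unreliable too.
- Rerun all 230 before filtering, which should return about 120. If the giant families persist, rebuild from the original file in case Excel edits shifted cells.

Keep those 11 relatives in the final estimate unless they came from oversampled litters. The method works from sibling frequency, so removing real siblings inflates Ne.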